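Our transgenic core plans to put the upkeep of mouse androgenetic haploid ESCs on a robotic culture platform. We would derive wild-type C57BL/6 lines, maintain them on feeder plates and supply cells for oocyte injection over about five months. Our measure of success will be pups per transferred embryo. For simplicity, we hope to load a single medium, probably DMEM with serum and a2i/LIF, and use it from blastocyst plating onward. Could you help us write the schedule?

Build a permanent change of medium into the schedule: derive in your serum medium, then move to serum-free N2B27 after one or two passages, with a2i/LIF present in both. That keeps the H19 and IG differentially methylated regions highly methylated to about passage 60.

Neither medium does the whole job. In the serum formulation, those paternal marks fade with passage, so your later customers would get fewer pups even though the first batches performed well. In N2B27 from the outset, you would get outgrowths that cannot be passaged.

1. Prepare both media with 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF.
2. At the bench, seed zona-free blastocysts on feeders in DMEM with 15% fetal bovine serum, plus glutamine, β-mercaptoethanol, nucleosides and nonessential amino acids.
3. At the first or second passage, transfer the cells to DMEM/F12 and Neurobasal supplemented with N2, B27 and 2 mM GlutaMAX. Load only this medium on the robot. Don't substitute DMEM with the serum left out, since serum is only a suspected cause and the two recipes differ in other ways.
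4. Retain the feeder plates, as protection in prolonged feeder-free culture is unproven. Book regular sorts for haploid cells.
5. Bisulfite-sequence both regions early and freeze a master stock. Have the software request another assay about every ten passages and after any editing or cloning, which will also confirm that the marks hold under robotic handling.
6. If methylation falls, restart from the master stock or try a highly methylated subclone.

Count passages so that production stays within about sixty, thawing early vials as needed. Within that range, release any haploid batch that passes at both regions, whatever its age.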